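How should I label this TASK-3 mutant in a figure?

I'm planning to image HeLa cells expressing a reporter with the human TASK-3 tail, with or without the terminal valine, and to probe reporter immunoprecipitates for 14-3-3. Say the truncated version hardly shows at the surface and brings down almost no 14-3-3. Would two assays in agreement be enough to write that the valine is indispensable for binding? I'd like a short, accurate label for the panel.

No, because both assays depend on the cell phosphorylating the tail. Removing that valine leaves much of the reporter unphosphorylated, and unphosphorylated tail binds no isoform detectably. Give the mutant its phosphate and it binds most isoforms at low micromolar concentrations, severalfold to about twentyfold more weakly than the parent. A washed immunoprecipitate can easily miss that.

Get labelled synthetic phosphopeptides of both tails and compare them directly by fluorescence polarization. Hold peptide at 10 nM, vary 14-3-3 from 1 nM to 100 µM, include unphosphorylated peptide as a control, and fit the Kd values. Use several isoforms, such as beta, gamma and zeta. Sigma is the one that really does lose measurable binding, so it can't speak for the others.

Separately, run parent, deletion and serine-to-alanine reporters from cells on a single Phostag gel, with and without phosphatase, to quantify the phosphorylation loss.

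Label the panel "reduced phosphorylation and weakened 14-3-3 binding," and add serine-to-alanine to your immunoprecipitation as the nonbinder.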